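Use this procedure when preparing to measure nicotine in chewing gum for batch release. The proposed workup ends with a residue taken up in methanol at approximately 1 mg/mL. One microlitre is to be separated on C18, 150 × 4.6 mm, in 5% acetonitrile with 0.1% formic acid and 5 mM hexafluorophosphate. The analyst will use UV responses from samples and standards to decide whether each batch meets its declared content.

1. Take up the residue and the standards in mobile phase. The proposed methanolic injection gives misshapen, irreproducible peaks at this salt level, despite being below 0.1% of the void volume.
2. If methanol is required, raise the salt in the aqueous component to 20 mM or inject 0.5 µL. Each prevents the problem, but the first lengthens retention and the second halves the load.

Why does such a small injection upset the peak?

The cause has not been resolved. Nicotine may have different conformers that are stabilized when salt is low. Alternatively, the sample may overwhelm the scarce counterion, aided by a strong solvent that carries no salt. The remedies work regardless.

3. Overlay replicates of the top standard in your working solvent and volume, because areas alone can conceal changing shapes. If using methanol, compare with the same load in mobile phase to expose any solvent effect.
4. If even mobile phase gives poor peaks, try more salt or less volume first, recognizing that the diluent is not the sole cause.
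5. Repeat the overlay after every change, and begin release testing when the peaks are well shaped and consistent.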